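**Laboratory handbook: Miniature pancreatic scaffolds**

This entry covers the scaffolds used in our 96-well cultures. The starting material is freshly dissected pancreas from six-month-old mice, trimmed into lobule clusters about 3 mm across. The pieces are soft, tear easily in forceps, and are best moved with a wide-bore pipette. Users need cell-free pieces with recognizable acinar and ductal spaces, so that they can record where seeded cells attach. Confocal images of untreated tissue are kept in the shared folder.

These pieces go directly into extraction. They resemble newborn pancreas in size and delicacy, and embryonic or newborn pancreas does need stabilizing first, with 5 minutes in 5 mM of the carbodiimide EDC. Otherwise it collapses when its cells are removed, probably because the matrix is immature. That need is already fading two weeks after birth. Our donors are six months old, and cutting their tissue small does not make its matrix immature.

Keep the pieces agitated, and rinse thoroughly in ultrapure water after steps 2, 3 and 4.

1. Record the donor's age and set aside an untreated piece for histology. Age determines whether this entry applies, and the spare piece shows that animal's original architecture.
2. Extract the remaining pieces in acetone, changing it halfway. This removes lipids and disrupts membranes. Two hours is a starting point, to be adjusted for thickness and fat content.
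3. Transfer them to 10 mM NaOH and stop as soon as they are completely transparent. Alkali removes cell contents but also attacks matrix, so watch the tissue instead of relying on a fixed time. Expect to lose most sulfated glycosaminoglycans.
4. Digest with about 500 U of DNase I at 37°C, starting with 2 hours. Transparent tissue can still contain DNA.
5. Wash for three days in PBS with penicillin and streptomycin. This clears debris and residual reagents while limiting bacterial growth.
6. Examine sample scaffolds beside the untreated piece, in sections and whole mounts. Open spaces bounded by continuous laminin and collagen IV show that the layout survived. Absence of nuclei, cytoplasm and E-cadherin shows that extraction was sufficient.
7. Equilibrate the others in medium for 4 hours before seeding, so that medium replaces the wash buffer inside them.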